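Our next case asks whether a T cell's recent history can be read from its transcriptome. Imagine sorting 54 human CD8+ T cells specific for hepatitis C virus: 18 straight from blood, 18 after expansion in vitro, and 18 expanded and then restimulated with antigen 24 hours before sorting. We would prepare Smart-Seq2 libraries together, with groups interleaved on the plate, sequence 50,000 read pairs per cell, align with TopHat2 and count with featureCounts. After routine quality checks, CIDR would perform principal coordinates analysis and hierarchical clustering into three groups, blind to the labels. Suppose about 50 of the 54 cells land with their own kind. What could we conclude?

We might first wonder whether 50,000 read pairs per cell is enough, since weakly expressed genes will often be missed. That would matter if the groups differed only in a few rare transcripts. Here, however, we are comparing broad changes in cell state. Expansion alters growth, metabolic and effector programmes, and recent antigen stimulation changes many well-expressed genes, including those for granzymes and chemokines. At this depth we should detect roughly a thousand to a few thousand genes per cell, and CIDR is designed to soften the effect of dropouts.

We can also ask which way sampling noise would push. It would blur the groups, making agreement with labels that the algorithm never saw harder to achieve. Preparing the libraries together and interleaving the cells gives that noise little opportunity to follow group identity through plate position or batch. Shallow sequencing might contribute to the four misplaced cells, as might an uneven response to antigen, but it cannot explain the 50 correct ones.

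That agreement is about 93%, far above the roughly 40% we might get by matching three random clusters to their best labels. We can conclude that, in these cells, the transcriptome carries a clear record of recent history, and that 50,000 read pairs is enough to distinguish freshly isolated, expanded and restimulated cells in most cases.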